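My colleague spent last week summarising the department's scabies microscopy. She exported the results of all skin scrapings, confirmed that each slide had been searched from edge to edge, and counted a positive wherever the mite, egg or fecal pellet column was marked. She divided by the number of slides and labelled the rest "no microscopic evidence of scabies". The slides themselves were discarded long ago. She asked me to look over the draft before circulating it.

Her arithmetic is sound, but the label claims more than the records show. A scraping may contain only severed legs, torn body pieces or hatched shells. With nowhere to enter these, readers may have ignored them despite searching the whole slide.

I advised her first to ask the readers what they did with such remains. If they reliably counted them as mites or eggs, her figure stands. If they did not, or cannot remember, rereading would be the remedy, but no slides survive.

In that case she should report the proportion "with mites, eggs or fecal pellets recorded" and call it a lower bound on microscopically confirmable scabies. The other slides should be described as having none of those three recorded, with a note that fragments were not logged separately.

The shortfall could approach a third of positives, but support for that size is too thin to justify scaling up her count. The department can measure it from now on by giving mite fragments and eggshell fragments their own written definitions and columns.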